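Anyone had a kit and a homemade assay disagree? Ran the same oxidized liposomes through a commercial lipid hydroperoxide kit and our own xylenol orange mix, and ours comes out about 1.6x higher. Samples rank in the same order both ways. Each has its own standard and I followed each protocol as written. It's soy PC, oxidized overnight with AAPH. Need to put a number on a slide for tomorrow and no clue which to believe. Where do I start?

Start with the standards, which are the likeliest cause. Hydrogen peroxide, cumene hydroperoxide and lipid hydroperoxides can give different amounts of colour per mole, so a steady 1.6-fold gap with the same ranking looks like calibration. If you can't get to the bench today, show the kit value, provided it uses a lipid hydroperoxide standard, and label it as equivalents of that standard.

With a couple of hours, I'd work through these in order.

1. Recheck the arithmetic, including dilutions, the fraction of any extract assayed, and whether each result refers to the well or the original suspension.

2. Run both standards in both assays alongside two or three samples. If the gap closes when you calculate against the same standard, you have your answer. Check an H2O2 stock at 240 nm too (43.6 per M per cm), since a weakened standard inflates your results. If the liposomes go straight into your mix, also run its standard in their buffer at the same pH, as buffer can change the colour yield despite the reagent's acid.

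3. Test for leftover AAPH, which keeps generating radicals and can add signal in your mix, whereas a kit with an extraction step leaves most of it behind. Run AAPH incubated without lipid, and fresh liposomes with AAPH added just before the assay. If either reads high, extract the lipid first. Include 4 mM BHT in a methanol-based mix to stop further oxidation during colour development.

4. If the kit uses an extraction, put that same extract through both assays, drying and redissolving it in methanol for yours. If they now agree, the difference is either aqueous interference or lost lipid, and step 3 helps separate those.

For an independent check, dilute the liposomes in ethanol and read conjugated dienes at 234 nm against unoxidized liposomes, using about 27,000 per M per cm. Treat it as a rough upper limit, because some breakdown products absorb there too.

If it's still unresolved tonight, don't average the two. Give the kit number with a footnote saying that your FOX assay gave the same ranking at 1.6 times the value.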